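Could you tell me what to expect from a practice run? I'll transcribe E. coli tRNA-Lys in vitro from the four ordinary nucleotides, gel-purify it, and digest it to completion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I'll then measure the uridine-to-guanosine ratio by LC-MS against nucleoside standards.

You're assuming that a reactive step gives one product per residue, which can fail when other susceptible groups are present. Maleimide dye meant for a protein's cysteine, for example, also attaches to amines on long incubation. In native tRNA-Lys, your enzymes can release some of the wobble nucleoside mnm5s2U as an unidentified product 154 Da heavier, so it gets undercounted.

That behaviour is associated with certain heavily modified uridines, however, and isn't seen with canonical nucleosides. Your transcript has plain uridine at the wobble position and no modifications elsewhere.

Expect the ratio given by its sequence, within measurement error. Convert each peak area to moles with its own standard curve, and divide as usual.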